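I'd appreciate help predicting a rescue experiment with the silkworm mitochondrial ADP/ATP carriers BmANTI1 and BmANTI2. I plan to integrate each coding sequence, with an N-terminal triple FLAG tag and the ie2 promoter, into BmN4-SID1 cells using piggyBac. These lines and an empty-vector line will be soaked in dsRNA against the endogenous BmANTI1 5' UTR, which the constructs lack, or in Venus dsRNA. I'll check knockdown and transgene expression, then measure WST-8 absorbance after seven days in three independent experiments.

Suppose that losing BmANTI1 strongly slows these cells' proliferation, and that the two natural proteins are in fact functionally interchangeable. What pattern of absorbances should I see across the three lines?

I start with what the dsRNA can reach. It targets a UTR absent from both constructs, and silkworm cells lack the RNA-dependent amplification that would spread silencing into the coding sequence, so both transgenes should escape.

What else differs between the rescuing proteins and the native one? They carry an N-terminal FLAG tag, which would worry me for a protein with a cleavable mitochondrial presequence. These carriers use internal targeting signals, however, so the tag is unlikely to prevent import. It would have to disable one paralogue substantially to create a false difference, and I see no particular reason to expect that.

The lines also differ in integration sites, expression and perhaps baseline growth. Dividing each by its own Venus control should largely cancel growth and seeding differences, provided the assay stays linear. It won't cancel unequal carrier supply, and ie2 may not match the abundant native protein. That could make rescue partial, but abolishing it would take a severe shortfall, and the shared promoter and tag let me compare the two transgenes directly on a blot.

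I therefore expect high absorbance in all three lines with Venus dsRNA. With the UTR dsRNA, the empty-vector line should fall sharply, while the BmANTI1 and BmANTI2 lines should both stay near their own Venus values, or somewhat below them. Given comparable expression and knockdown, the two should rescue to a similar extent.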